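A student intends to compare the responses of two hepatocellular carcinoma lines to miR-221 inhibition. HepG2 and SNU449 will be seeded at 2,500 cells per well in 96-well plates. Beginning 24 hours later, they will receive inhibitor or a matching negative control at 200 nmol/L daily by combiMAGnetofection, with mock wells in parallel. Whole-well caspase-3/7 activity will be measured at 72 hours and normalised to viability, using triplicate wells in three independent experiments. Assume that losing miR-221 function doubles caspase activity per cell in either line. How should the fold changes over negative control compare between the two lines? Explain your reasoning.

Because each line is compared with its own negative control, differences in basal caspase activity, growth rate and viability signal per cell should largely divide out. What matters is whether anything in the procedure dilutes the doubling more in one line than in the other.

Delivery is the first candidate. A whole-well reading averages transfected and untransfected cells, so the fold change is roughly one plus the fraction in which miR-221 is effectively blocked. HepG2 grows in clumps that can shield cells, whereas SNU449 spreads flat. However, effective delivery to 70% and 90% would give 1.7-fold and 1.9-fold, which would be hard to distinguish. A convincing gap would need one line to fall to around 40% or less. With sparse seeding, magnetic sedimentation of the complexes and repeated dosing at 200 nmol/L, that seems unlikely, although a labelled oligonucleotide would provide an easy check on uptake.

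The delivery materials also have effects of their own. Iron oxide particles can absorb assay light, and cationic lipid with repeated oligonucleotide doses can stress cells. Proportional light loss cancels because the negative control receives the same particles. Toxicity could compress the ratio if it added caspase activity independent of miR-221: an addition equal to the basal activity would turn twofold into 1.5-fold. Nothing here indicates that much toxicity, and comparing negative control with mock, alongside the cells' appearance, will help reveal it. Background from serum and reagent is handled by subtracting medium blanks.

The student should therefore expect about the same fold change in HepG2 and SNU449, close to twofold over negative control and perhaps slightly less through incomplete delivery. The raw signals may differ considerably, but normalising to viability and then to each line's own control should recover the shared per-cell response.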